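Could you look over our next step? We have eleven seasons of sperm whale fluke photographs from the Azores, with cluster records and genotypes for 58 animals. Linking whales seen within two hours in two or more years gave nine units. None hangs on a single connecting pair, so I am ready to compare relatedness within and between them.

First, break the record into years. Gradually merging units build many permanent links, so they would pass your check. For each well-sampled season, score pairs as 2x/(a+b), where x counts days sharing a cluster and a and b count each whale's days identified. Look for network modularity above about 0.3, then follow those subsets through time. If separation steadily becomes near-constant company, keep the original units and date the merger, since pooling can dilute relatedness. If company merely fluctuates, keep one unit and label its subsets. That distinction takes judgement, so run your comparison both ways.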